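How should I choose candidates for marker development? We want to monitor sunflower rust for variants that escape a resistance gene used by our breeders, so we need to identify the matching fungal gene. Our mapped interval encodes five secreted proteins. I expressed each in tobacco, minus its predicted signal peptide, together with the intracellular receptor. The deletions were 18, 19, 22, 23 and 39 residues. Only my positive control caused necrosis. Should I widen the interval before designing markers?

A blank infiltration patch comes at the end of a chain of events. Software proposes a cleavage site, your primer makes that proposal the start of the protein, and the leaf responds only if that particular protein accumulates and is recognised. If the software overshoots, you can remove something essential. A handful of residues can separate a silent construct from a strongly active one.

So far you have tested five constructs, which does not exclude five genes. The 39-residue deletion deserves attention first. Before widening the interval, do the following.

1. Recover each complete spliced coding sequence, from the native start through the stop, as a template for PCR.
2. Compare two cleavage predictors, such as SignalP and PrediSi. Doubt any boundary on which they disagree or which lies beyond about residue 30.
3. Make a full-length construct for every candidate. Keep your existing versions too, since some effectors are recognised only after the signal peptide is removed.
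4. For doubtful boundaries, add deletions five or six residues apart, starting near 20, plus any alternative predicted site. To delete k residues, put a start codon before nucleotide 3k + 1 and continue through the native stop. For your longest prediction, deletions of 20, 26 and 32 begin at nucleotides 61, 79 and 97.
5. Compare all versions in the same vector, with and without the receptor, alongside your positive control.
6. Where possible, retest negatives in resistant and susceptible sunflower, which may reveal a response too weak to see in tobacco.

Take a candidate forward for marker work if any version reproducibly causes receptor-dependent necrosis. That result supports recognition, although it does not locate the natural cleavage site. These failures are documented for very few effectors and their frequency is unknown, so the panel is how you find out whether they affect yours.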